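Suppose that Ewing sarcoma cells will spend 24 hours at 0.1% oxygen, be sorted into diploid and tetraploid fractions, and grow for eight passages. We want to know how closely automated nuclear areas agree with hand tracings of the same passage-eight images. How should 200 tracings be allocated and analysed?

The fractions are named long before they are measured, and both have a severe stress behind them. Living material can go on changing after a stress ends. Here the sorted diploids may develop nuclei as large as those of their tetraploid siblings, which would hide an effect if they served as an unchanged baseline.

That error requires one culture to stand for normal cells, and none does in this case. Each nucleus is compared with itself, measured in two ways. If it has enlarged, it has enlarged for both the software and the person tracing.

Trace 100 randomly chosen nuclei from each fraction. Plot each pair's difference against its mean, and report the bias and limits of agreement. The two planned cultures are sufficient.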